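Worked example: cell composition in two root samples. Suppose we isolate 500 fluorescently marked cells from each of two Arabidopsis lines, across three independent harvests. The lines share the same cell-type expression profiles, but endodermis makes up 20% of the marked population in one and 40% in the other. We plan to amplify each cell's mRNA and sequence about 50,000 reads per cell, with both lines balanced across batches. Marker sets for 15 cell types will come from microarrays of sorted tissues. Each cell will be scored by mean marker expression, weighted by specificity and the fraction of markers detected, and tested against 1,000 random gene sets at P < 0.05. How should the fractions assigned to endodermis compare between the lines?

I can treat the assigned fraction as the true endodermal fraction times the chance of recognizing such a cell, plus any other cells mislabelled as endodermis. Since the lines share expression profiles and are balanced across batches, those per-cell rates should be about the same in both.

My first worry is that 50,000 reads will miss many markers. That depth still typically detects thousands of genes, though, and the score pools evidence across a marker set, so a distinctive type such as endodermis should usually be recognizable. Even if only 70% were recognized, I would get 14% and 28%, preserving the ratio. Dropout would have to remove nearly all the signal, or differ between lines, to spoil the comparison, and I see no reason to expect either.

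False assignments matter slightly differently, because they compress the ratio. If a full 5% of other cells passed the endodermal test and were labelled accordingly, perfect sensitivity would give 24% and 43%, a ratio of about 1.8. Most such cells should score higher for their true identity, so choosing the best significant match would reduce this. The random gene sets also provide a reference within each cell, so the greater abundance of endodermis in one line does not raise its threshold.

I therefore expect about twice the endodermal fraction in the second line, near 40% versus 20%, with both somewhat lower if cells go unassigned and the ratio perhaps slightly below two. With 500 cells per line, sampling error is roughly two percentage points each, so the difference should be clear.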